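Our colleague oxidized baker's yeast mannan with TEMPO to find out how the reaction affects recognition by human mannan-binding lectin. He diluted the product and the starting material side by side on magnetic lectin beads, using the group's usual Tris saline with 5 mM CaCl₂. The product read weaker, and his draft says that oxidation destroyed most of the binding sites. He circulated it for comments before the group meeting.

Using one buffer for both samples is customary, but 5 mM calcium can selectively disadvantage carboxylated mannan. His draft therefore may count a reversible deficit as destruction. Pointing out that calcium far exceeds the carboxylates would not rescue it. That excludes bulk depletion, but leaves local calcium association, charge screening and conformational change possible.

He should repeat both dilution curves at 5, 30 and 100 mM CaCl₂, using the assigned level for capture, washes and detection. Each level needs its own blank and a control with EDTA in excess of calcium. He should then choose a blank-corrected signal below saturation and divide the oxidized concentration needed to reach it by the native concentration needed.

If this ratio shrinks while the native curve holds still, the buffer caused some of the gap. He should expect some loss to remain. The draft should show the full series and base its conclusion on the lowest level where the ratio flattens, with further levels if necessary. There is no established correction factor that could replace this measurement.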